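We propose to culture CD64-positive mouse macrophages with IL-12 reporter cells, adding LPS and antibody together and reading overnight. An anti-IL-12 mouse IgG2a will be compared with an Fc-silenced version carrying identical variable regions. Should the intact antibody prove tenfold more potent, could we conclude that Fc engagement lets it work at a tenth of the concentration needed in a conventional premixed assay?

Review: Unequal affinity for IL-12 is the obvious objection, but the shared variable regions answer it.

My concern is that the control is assumed to stand still between formats. When a mediator is produced steadily among its responders, a free-floating blocker can lose potency, probably because it no longer binds before the receptors get their chance. Your silenced antibody is that free blocker. A tenfold gap could be entirely its loss, and you would be claiming a dose reduction that doesn't exist.

With human THP-1 cells making IL-23, the silenced IC50 climbs about tenfold, and CD64 anchoring seems only to keep the wild type at its soluble value. Whether mouse IL-12 behaves likewise needs checking. Please add a premixed, conditioned-medium baseline for each antibody on the same reporters, and titrate widely enough to capture a twentyfold rise. Claim enhancement only if the intact antibody's co-culture IC50 falls below its own baseline.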